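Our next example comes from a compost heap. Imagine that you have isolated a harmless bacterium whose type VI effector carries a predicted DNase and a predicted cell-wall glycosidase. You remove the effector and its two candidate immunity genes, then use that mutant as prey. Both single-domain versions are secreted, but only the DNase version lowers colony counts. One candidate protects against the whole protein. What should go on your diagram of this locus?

A hasty diagram would cross out the glycosidase and the remaining immunity gene, and both might work perfectly well. You removed immunity, but did you ever establish susceptibility? A species can withstand its own delivered enzyme for other reasons. And where nothing dies, you cannot see rescue.

So change the prey. Try laboratory E. coli, checking first that the glycosidase is toxic in its periplasm. Then clean up your attacker, because its other effectors would kill this stranger and hide the answer. Delete them and the native copy of yours. Make sure Hcp still comes out and killing falls to the secretion-deficient level.

Now put back empty vector, the whole effector or each truncation, and verify secretion. Compete these against both species, each carrying no candidate, one, the other or both. Compare log counts within species. The gene that uniquely blocks a truncation is its partner, and prey sensitive to both domains should need both genes against the whole protein.

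We know few examples of this resistance, and E. coli will not always be sensitive. If it survives too, try other species or conditions.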